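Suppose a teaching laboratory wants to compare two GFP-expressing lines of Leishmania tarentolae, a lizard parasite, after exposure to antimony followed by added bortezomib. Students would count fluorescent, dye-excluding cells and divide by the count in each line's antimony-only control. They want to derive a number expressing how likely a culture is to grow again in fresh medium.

Wash independent cultures into drug-free medium and count those that regrow. Each either returns by day t or does not, so k returns among n cultures estimate the recovery probability as R(t) = k/n.

The staining ratio, treated count divided by control count, contains no observation of division after washout. In L. donovani promastigotes given these drugs, it can rank lines opposite to recovery. In L. tarentolae, that is something to anticipate and check.

Inspect weekly, retain negatives for six to eight weeks, and compare R(21 days) and the final R for each line and dose.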